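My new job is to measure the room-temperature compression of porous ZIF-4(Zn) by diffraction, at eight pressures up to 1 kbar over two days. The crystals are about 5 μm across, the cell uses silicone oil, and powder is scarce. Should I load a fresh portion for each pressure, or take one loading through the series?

Oversized grains that refuse to transform are the familiar worry, but these are below 10 μm.

I do notice the prolonged soak in an abundant, supposedly passive medium, where small effects can mount up. Strong phosphate buffer can make organic acids much harsher on bacteria, possibly through ionic strength. Closer to home, compressed nitrogen lastingly shifts ZIF-4's transition and inactivates much of it, so early and late readings describe different materials.

That requires a medium that gets into the pores, however. Silicone oil is too bulky, and ZIF-4 reportedly stays reversible in it to 4 kbar, four times my maximum. Reloading would only cost powder and alignment time. I'll use one loading, record its starting pattern, and analyse all eight pressures as one series.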